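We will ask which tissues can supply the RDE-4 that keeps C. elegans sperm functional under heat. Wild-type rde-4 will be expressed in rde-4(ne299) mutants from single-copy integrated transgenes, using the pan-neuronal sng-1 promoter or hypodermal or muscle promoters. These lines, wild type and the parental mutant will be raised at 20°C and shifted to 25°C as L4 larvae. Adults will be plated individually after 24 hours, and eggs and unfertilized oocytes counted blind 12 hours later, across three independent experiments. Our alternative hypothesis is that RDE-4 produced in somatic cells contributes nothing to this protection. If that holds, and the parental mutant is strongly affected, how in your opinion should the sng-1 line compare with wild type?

Let's start with what the sng-1 line contains. It is an rde-4 mutant everywhere except where the transgene is expressed, so if somatic RDE-4 contributes nothing, supplying it to neurons leaves the sperm unprotected.

Could we get rescue anyway through germline leakage? Single-copy insertions escape much of the silencing that shuts down repetitive arrays there, and a little RDE-4 might go a long way. But escaping silencing doesn't switch a promoter on. We would need sng-1, a synaptic vesicle gene promoter, to make enough protein in the germline to protect sperm, and nearly normal function would be needed to match wild type. That is possible, but nothing here makes it likely. The hypodermal and muscle lines would help expose leakage caused by a shared insertion site, though not leakage peculiar to sng-1.

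So under this hypothesis, we should expect the sng-1 line to do clearly worse than wild type, with fewer fertilized eggs and a higher proportion of unfertilized oocytes, at about the level of the parental mutant. Reproducible rescue, even if partial, would count against the hypothesis, and we would then check the gonad for transgene expression before crediting neurons.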